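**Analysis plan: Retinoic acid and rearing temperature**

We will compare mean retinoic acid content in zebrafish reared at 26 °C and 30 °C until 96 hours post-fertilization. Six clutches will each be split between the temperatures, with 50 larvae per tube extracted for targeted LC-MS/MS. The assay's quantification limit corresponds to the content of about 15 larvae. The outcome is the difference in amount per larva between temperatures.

Keep the pools of 50 and compare temperatures within clutches, treating each pool as one replicate. Pooling is wasteful when one larva already gives the coverage of ten, as it can in sensitive untargeted profiling, and when mixing hides phenotypes of interest. Here, one larva would fall far below the quantification limit, and the question concerns an average, so the extra tissue is needed. Findings on required biomass differ among laboratories, so confirm with a trial pool from each temperature that the signal comfortably clears the limit.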